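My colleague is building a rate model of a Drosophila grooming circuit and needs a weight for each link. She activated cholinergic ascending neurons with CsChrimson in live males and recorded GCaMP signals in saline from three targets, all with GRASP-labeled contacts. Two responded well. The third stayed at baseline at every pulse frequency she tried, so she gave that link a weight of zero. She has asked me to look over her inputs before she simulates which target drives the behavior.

The zero is not yet justified, and the simulations would rule out that route by construction. Inhibition in a living brain can suppress one target's whole calcium response while other targets of the same neurons respond strongly. Her two positive results confirm only that the stimulation works. I would retest the third link with inhibition blocked before fitting anything.

She should image its dendrites at the contact and analyze axons separately, since an uncovered response may be convincing only in dendrites. Sex and mating state should stay constant. In carbogenated saline, she should deliver four 5 s trains of 10 ms red pulses at 40 Hz, 20 s apart.

The decisive step is a 15-minute bath in 150 µM picrotoxin and 50 µM CGP54626, followed by identical stimulation with the drugs present. Picrotoxin blocks GABA-A receptors and glutamate-gated chloride channels, and CGP54626 blocks GABA-B receptors. She should also try the mixture with 300 µM picrotoxin, which may enlarge the response. These doses rest on one connection, so they are a starting point. Tetrodotoxin and excitatory antagonists can wait until there is a response to challenge.

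Even unconnected cells become spontaneously active in this bath. She therefore needs flies lacking retinal or the CsChrimson driver under the same drugs, plus flies lacking the contact if available. Only stimulus-locked signals count.

For analysis, ΔF/F = (F − F0)/F0, with F0 averaged from 10 s to 0.2 s before onset. She should integrate from onset to 1 s after offset, relative to the last prestimulus second, and average within flies. Groups of roughly 10-20 flies can then be compared by Mann-Whitney tests with Holm correction.

A drug-dependent response absent from controls would support a suppressed pathway, without proving it direct or supplying its normal weight. She should report both conditions and simulate a range of weights. If silence persists, the link should be marked unresolved.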